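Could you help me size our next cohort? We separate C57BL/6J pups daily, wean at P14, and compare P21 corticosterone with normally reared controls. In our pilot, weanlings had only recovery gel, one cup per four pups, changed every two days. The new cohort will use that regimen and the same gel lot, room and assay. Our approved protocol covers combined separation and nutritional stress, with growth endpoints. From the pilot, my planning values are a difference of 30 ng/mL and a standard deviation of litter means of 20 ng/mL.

You can use your pilot in the ordinary way. Borrowing an effect becomes unsafe when the weaning food changes, because a rise obtained on nutritionally incomplete gel can disappear on moistened chow. Your pups will receive the same lot on the same schedule, with gel as their only food in both cohorts. The pilot therefore describes the treatment you will actually give, and you need no additional diet comparison.

For 80% power at two-sided α = 0.05, litters per group are approximately 16 × (SD/difference)². Your values give 16 × (20/30)², or about 7.1, which rounds up to eight. Plan on nine or ten per group, since the shortcut runs slightly low for small samples and pilot estimates are uncertain. Breed enough to allow for lost litters.

Assign whole litters to groups at random, sample at a consistent time of day, and balance the groups across assay plates. Compare litter means and report the difference with its confidence interval. Keep your existing growth endpoints and your description of the model, which already fits the treatment.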